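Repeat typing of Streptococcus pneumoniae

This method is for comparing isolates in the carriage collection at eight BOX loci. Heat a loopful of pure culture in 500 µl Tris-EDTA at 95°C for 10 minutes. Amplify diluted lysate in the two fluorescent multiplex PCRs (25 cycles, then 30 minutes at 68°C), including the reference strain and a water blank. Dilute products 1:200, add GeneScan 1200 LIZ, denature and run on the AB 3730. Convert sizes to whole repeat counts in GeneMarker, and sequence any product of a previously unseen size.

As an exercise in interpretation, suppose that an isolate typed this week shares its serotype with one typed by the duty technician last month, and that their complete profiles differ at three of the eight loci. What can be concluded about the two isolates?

The isolates have different repeat types and should be recorded as distinct strains that share a serotype. The result does not support their being the same strain recently passed between carriers.

Because they were typed a month apart by different people, it is reasonable to ask whether handling could account for the mismatch. The variable boxB repeat is about 45 bp long, whereas capillary sizing against an internal standard ordinarily varies between runs by roughly a base or two. A fragment would have to shift by more than 20 bp to be rounded to the wrong count, and this would have to happen at three loci. The reference strain included in each run would expose a drift of that size. Differences in lysate strength or amplification mainly change peak height or cause a locus to drop out, and both profiles here are complete. The change of technician and run therefore does not explain the result, and retyping is unnecessary.

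A shared serotype is fully compatible with this conclusion. Serotype reflects only the capsule, each serotype can include many lineages, and pneumococci can exchange capsule genes by recombination. A difference at one repeat locus could arise within a recently spreading strain, but differences at three of eight make such a close link unlikely. Enter both profiles as separate types, noting the serotype and the three loci that distinguish them.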